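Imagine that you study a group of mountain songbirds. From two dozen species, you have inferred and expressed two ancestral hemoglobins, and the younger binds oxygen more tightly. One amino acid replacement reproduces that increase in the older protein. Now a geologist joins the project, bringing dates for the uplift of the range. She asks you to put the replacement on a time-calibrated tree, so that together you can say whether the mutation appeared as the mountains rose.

Before you calibrate anything, fill in the tree. Gather all the usable globins from genomes and transcriptomes, including close outgroups and, above all, the early-diverging species within each lineage.

Why start there? Her comparison needs the mutation's age, and your oxygen curves contain no date. A useful residue may have evolved repeatedly. If you happened to sample mostly its carriers, the software can report several young gains as a single old one. You would then match the geology to an event that never happened, even with both ancestral affinities correct.

So estimate the tree and ancestors again, inspect the site's posterior probabilities at both nodes, and count the gains. Do the early offshoots lack a residue that separate younger clades possess? Then you may have several dates to estimate, and another substitution to find for the original increase. Test the updated candidates in the updated older hemoglobin.

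Your first answer may survive. This warning rests on one enzyme family, which cannot tell us how often placements fail. Check whether yours stabilizes across progressively larger subsets, and give her an interval once both branch and effect hold.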